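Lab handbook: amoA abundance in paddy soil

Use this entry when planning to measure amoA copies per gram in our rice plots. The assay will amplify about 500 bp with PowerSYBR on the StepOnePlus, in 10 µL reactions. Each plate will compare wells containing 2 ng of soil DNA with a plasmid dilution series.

1. Make sure the primers do not match pUC19, because it must serve only as background DNA.
2. Add pUC19 to the master mix at 0.05 ng/µL final, or 0.5 ng per reaction. Without it, the DNA-poor standards amplify less efficiently than soil extracts and inflate the soil counts, even when the slope is acceptable. Carrier largely closes this gap and reduces the overestimate.
3. Dispense that same mix into every standard, sample and blank well, so that all receive the same dose.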